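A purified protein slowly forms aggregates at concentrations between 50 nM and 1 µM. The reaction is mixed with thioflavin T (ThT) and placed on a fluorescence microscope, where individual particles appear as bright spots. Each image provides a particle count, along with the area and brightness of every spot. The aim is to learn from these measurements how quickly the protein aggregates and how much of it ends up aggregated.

A spot is counted only if a particle both forms and is detected. At dye concentration D, we can therefore write:

Observed count = N(D) × p(D).

Here N is the number formed and p is the fraction detected. Adding dye can raise p, which makes a generous excess attractive. However, the quantity we want is N(0), and dye present during assembly can lower N. Just 10 µM ThT can inhibit aggregation of dilute full-length p53. That is a hundredfold excess over 100 nM protein, and binding to assembling species is a plausible cause.

It follows that D should be as low as detection allows. Start every sample at 1 µM, which reveals p53 aggregates without significantly disturbing their formation. Filter the stock, then measure its concentration by absorbance.

To test N alone, you must make p equal across samples. Incubate the lowest protein concentration that aggregates measurably with 0, 0.5, 1, 5 and 10 µM ThT. At the endpoint, bring all reactions to the same dye concentration and compare counts, areas and intensities. Keep the lowest level that allows live detection and matches the reaction grown without dye. This check matters because the starting value rests on one protein, with no established safe ceiling or correction factor.

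Next, raise p by means that leave N alone. Average about 50 frames of 50 ms, locate particles with a bandpass filter, and sum (I − B)/B over each particle, where I is pixel intensity and B is background.

Transfers lose sticky particles, so grow them in 30 µL droplets clear of the walls of a sealed, humidified glass-bottomed chamber. Revisit fixed fields, choosing the duration from a pilot of up to 72 hours.

Finally, measure the remaining soluble protein before converting brightness to mass: aggregated concentration equals initial minus soluble concentration. Particles below the solubility limit may be soluble oligomers, so exclude them from fits to mature aggregates.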